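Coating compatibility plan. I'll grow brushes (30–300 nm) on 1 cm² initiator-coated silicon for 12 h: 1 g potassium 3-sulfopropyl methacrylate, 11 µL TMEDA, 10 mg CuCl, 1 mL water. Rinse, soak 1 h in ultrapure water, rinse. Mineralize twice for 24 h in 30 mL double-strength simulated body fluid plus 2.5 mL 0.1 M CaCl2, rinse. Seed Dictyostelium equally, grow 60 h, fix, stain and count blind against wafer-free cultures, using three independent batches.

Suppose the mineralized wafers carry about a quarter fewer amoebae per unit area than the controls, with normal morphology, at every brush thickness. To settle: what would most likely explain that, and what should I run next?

The count measures amoebae that settled, multiplied and stayed attached through fixation and staining. Dictyostelium adheres fairly weakly, so a harmless mineralized, hydrated coating could easily retain a quarter fewer cells than the control dish. Slower growth would look the same, requiring only about 0.4 fewer doublings in 60 hours.

Residual catalyst copper could slow growth, but little should remain. A 300 nm brush holds roughly 0.15 µmol of sulfonate, enough for about 5 µg of copper. Each mineralization bath supplies a several-thousandfold excess of calcium, and sulfonate has little preference for copper. The mineral might trap traces, but these would be diluted into medium around a fairly copper-tolerant organism. An unchanged deficit over a tenfold thickness range also argues against a toxic reservoir in the brush.

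The likeliest explanation is therefore weaker attachment or retention on an otherwise compatible surface. Next, count the same fields by reflected light or fluorescence before and after fixation and washing, both a few hours after seeding and at 60 hours. Count floating and washed-off cells and check their viability, including bare silicon and unmineralized brushes as controls. Normal total growth with fewer retained cells would confirm this reading.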